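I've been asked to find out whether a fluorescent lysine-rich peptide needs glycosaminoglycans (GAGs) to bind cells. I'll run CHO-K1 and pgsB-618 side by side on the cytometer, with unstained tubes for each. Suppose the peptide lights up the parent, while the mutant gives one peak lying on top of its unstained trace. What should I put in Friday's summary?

A deficient stock misleads when it contains cells that make heparan sulfate, because they raise its signal and can make a GAG binder look indifferent to GAGs. Could that apply here? Any cells binding like the parent would form a second, bright peak. In this scenario the mutant has just one, at background, and the parent shows that the peptide works in the same run. The comparison is therefore sound as it stands. I'll subtract each line's unstained signal, compare the two, and report GAG-dependent binding.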